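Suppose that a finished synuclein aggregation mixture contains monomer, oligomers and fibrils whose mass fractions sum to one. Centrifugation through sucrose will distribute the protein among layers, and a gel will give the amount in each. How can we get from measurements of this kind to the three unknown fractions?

Equating the bottom layer with fibrils can overstate them. For γ-synuclein I38/E110 at pH 7.5 in low salt, that layer is a sum of fibrils and oligomers, so another measurement is required.

Spinning in buffer at 100,000g for 30 minutes leaves monomer and oligomers in a supernatant fraction s, making 1 − s pelletable. Running that supernatant immediately on the gradient gives its monomer share, m. Hence we estimate monomer as s × m and oligomer as s × (1 − m).

For other systems, test one supernatant, and keep both separations unless its 50% sucrose layer is empty.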